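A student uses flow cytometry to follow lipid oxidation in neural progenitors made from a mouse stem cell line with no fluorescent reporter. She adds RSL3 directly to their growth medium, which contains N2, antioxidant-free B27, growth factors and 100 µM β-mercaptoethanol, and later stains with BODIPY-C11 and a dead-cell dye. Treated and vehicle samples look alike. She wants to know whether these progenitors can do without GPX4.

**1. Do the matching samples show that GPX4 is dispensable?**

They do not. The thiol β-mercaptoethanol (BME) can suppress RSL3-induced ferroptosis, and choosing antioxidant-free B27 leaves it in place. Although RSL3 acts beyond the cysteine supply step, it can still be blocked. This happens in the dish, so it affects cytometry as much as any other readout.

**2. How should she repeat the experiment?**

She should split one batch into matched cultures and fully exchange their medium, omitting BME from half the cultures and their drug dilutions. Both sets receive vehicle or a twofold RSL3 series from 2 µM to under 1 nM, with and without 1 µM liproxstatin-1. She should measure dye oxidation before cells rupture and survival at 24 hours, comparing each sample with vehicle in the same medium.

**3. What would show that the medium had hidden a response?**

Oxidation and death would appear at lower doses without BME, liproxstatin-1 would prevent both, and vehicle cultures would remain healthy. Findings differ among laboratories, so she needs this comparison to learn whether BME protects her progenitors.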